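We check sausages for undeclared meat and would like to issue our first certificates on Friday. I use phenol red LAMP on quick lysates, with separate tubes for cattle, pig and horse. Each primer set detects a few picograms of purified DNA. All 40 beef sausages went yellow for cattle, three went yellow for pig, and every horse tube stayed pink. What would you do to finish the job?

Retest the pink pig and horse results by qPCR before certifying. In sausage lysate, an individual primer set may produce DNA yet too little acid to turn phenol red yellow. Neither the cattle tubes nor your purified standards rule that out.

Next, mix each meat into sausage known to lack it, in replicate dilutions spanning your reporting threshold. Prepare lysates normally and compare colour, gels of the finished reactions, and qPCR. Pink tubes with ladders show hidden product. Keep confirming negatives for any species where colour trails qPCR, and trust colour where they match.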